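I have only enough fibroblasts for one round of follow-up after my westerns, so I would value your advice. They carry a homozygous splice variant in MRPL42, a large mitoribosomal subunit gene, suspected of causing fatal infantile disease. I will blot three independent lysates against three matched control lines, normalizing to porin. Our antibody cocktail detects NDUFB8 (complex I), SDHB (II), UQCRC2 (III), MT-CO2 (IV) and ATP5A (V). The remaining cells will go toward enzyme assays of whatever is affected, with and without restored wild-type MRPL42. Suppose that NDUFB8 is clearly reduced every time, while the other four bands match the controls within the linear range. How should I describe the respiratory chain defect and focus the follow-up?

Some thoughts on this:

A reproducible fall in NDUFB8 against three control lines is unlikely to be a loading artifact. Porin accounts for mitochondrial content, and unchanged SDHB supports that normalization. NDUFB8 is nuclear encoded, but it is unstable when complex I fails to assemble, so its loss is reasonable evidence of less complex I. Saturation is not hiding changes in the other bands either, since you are within the linear range.

The harder question is whether four normal bands mean four normal complexes. MRPL42 belongs to the ribosome that makes all thirteen mitochondrially encoded proteins: seven for complex I, one for III, three for IV and two for V. A partial defect could show first in complex I, but only complex II is independent of that ribosome. ATP5A can persist in a free F1 assembly, and UQCRC2 can persist without fully functional complex III.

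Normal MT-CO2 seems more reassuring because it is itself made on the mitoribosome. However, its band measures accumulated protein, whether or not that protein sits in working enzyme. Complex IV also needs MT-CO1, MT-CO3, hemes and copper, so its activity can fall while MT-CO2 looks normal. If you spent the remaining cells on complex I alone, you could show convincing rescue and still mislabel a combined deficiency as isolated, with nothing left to correct it.

I would describe the result as reduced NDUFB8, consistent with decreased complex I abundance, with the other marker subunits preserved in fibroblasts and their complexes' activities not yet determined. I am confident that the blot cannot establish an isolated defect, and I consider a hidden complex IV deficiency a real risk, though not a certainty. Use your one round to measure both complex I and complex IV activity, with complex II and citrate synthase as references, in control cells and in patient cells with and without restored MRPL42. Let those activities, and their rescue, decide whether you report a combined deficiency.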